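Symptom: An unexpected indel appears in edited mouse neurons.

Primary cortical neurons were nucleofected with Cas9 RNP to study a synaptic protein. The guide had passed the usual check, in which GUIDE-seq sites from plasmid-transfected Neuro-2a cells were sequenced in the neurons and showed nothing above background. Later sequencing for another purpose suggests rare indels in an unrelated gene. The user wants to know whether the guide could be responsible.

**Possible cause:** The original check may have omitted a real off-target site. Tagging does not catch every rare break, and a guide's preferred sites can differ between a dividing line and neurons. Even prolonged plasmid expression does not guarantee that the line reveals every site RNP will edit.

**Remedy:** Rebuild the panel, since other sites may also have been overlooked.

1. Scan the mouse genome for PAM-adjacent matches with no more than three mismatches in the nearest 19 bases. See whether the indel lies at one.
2. Combine all matches, the GUIDE-seq sites and the suspect locus, whatever their Neuro-2a status.
3. Sequence this set deeply in neurons given the working RNP dose and in mock-treated neurons from the same preparation.
4. Verify small excesses in fresh preparations. An equal signal in controls points to background or an existing variant.
5. If editing is confirmed, try high-fidelity Cas9 and recheck those sites, knockout efficiency and survival.

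**Caution:** Support for this approach is limited and comes from human cells. Record the sites covered and the detection limit, because the enlarged panel can still miss edits.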